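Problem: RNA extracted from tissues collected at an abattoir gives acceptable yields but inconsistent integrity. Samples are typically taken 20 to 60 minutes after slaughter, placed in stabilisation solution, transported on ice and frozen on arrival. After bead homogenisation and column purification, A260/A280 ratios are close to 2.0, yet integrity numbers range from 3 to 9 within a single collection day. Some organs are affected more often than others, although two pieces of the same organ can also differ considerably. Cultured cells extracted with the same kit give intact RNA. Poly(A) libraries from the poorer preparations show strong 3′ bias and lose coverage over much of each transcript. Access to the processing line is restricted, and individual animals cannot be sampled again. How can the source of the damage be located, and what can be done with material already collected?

The likeliest cause is slow penetration of the stabiliser, compounded by postmortem delay in RNase-rich organs. Cut pieces under 5 mm thick, immerse immediately in ten volumes, and hold overnight at 4°C before freezing.

To locate the damage, split one organ into snap-frozen, thin stabilised and routine pieces at 20 and 60 minutes. Poor routine pieces alone implicate penetration, while uniformly poor late pieces implicate delay. If all are poor, test extraction by homogenising 10 to 20 mg, still frozen, in phenol-guanidinium reagent.

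For existing tissue, re-extract from the outer surface. Degraded RNA with over roughly 30 to 50% of fragments above 200 nucleotides usually suits rRNA depletion, while 3′ counting suffices for expression alone. Use one method throughout and include integrity as a covariate.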